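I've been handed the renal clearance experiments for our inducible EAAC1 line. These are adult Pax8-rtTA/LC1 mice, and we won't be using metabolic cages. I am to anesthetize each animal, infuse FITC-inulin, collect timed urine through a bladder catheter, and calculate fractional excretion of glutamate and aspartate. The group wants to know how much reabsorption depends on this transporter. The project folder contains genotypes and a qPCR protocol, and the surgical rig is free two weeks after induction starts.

Before fixing any surgery date, I need to show that the protein has left the cortex. Inulin clearance will faithfully report the work of whatever transporter remains, and tubule cells can hold on to it for weeks after the mRNA falls. If EAAC1 is stable, that free slot could catch it at more than half its normal abundance. These are terminal experiments, so I cannot measure the animals again later.

I'll take pilot kidneys near weeks two, four and five and prepare membranes from cortex and medulla individually. A mixed lysate could let medullary loss obscure a lagging cortex. My measure is one minus the ratio of normalized knockout to control band intensity, and I want roughly 90%. I'll also co-stain with a proximal tubule marker to locate any surviving protein.

Provisionally, I'll request the rig for days 35–36, with a backup booking afterward. Knockouts and littermate controls will get doxycycline at 2 mg/mL in 2% sucrose over days 0–10, then a second course over days 28–30. That timing comes from just one transporter, and I can't tell how much the booster adds beyond waiting, so my pilot has the final say.

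I also need to load the tubule, since it may have enough reserve to cope on ordinary food. By day 28, I'll put each genotype on either 18% or 40% casein, with calories and induction age matched. Cage habituation is unnecessary for this design, but from day 32 I'll still offer food for 16 hours from lights-off, and I'll operate at a consistent hour.

For each amino acid, fractional excretion is its urine-to-plasma ratio divided by that of inulin. I'll measure them all in case coupled transport is disturbed, and I won't take normal plasma as reassurance. After each clearance, I'll save the kidneys to verify that mouse's cortical depletion.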